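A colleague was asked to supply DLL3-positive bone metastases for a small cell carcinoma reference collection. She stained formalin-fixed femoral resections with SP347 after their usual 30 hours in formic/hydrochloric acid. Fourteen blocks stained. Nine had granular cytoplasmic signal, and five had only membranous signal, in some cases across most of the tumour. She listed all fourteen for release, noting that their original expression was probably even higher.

Take the five membranous-only blocks off the release list and label them indeterminate, however many cells stain. Her note assumes that acid can only lower the signal. Prolonged formic/hydrochloric acid does weaken genuine staining, but it can also make DLL3-negative cells membrane-positive, despite prior fixation. The other nine show the granular cytoplasmic pattern expected of real expression and can go out.

The five should not be relabelled negative, since their true signal may have been erased. Recutting them won't help. She needs undecalcified or validated, gently decalcified tumour, ideally from the same lesions.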